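Can a bacterium fail the test for its own lineage? Listeria can. Some members of a clone lack the marker gene sought by PCR, probably because mobile DNA has removed it, and so close relatives get dismissed as unrelated. Any test that relies on one local feature can lose variants in which that feature is unavailable.

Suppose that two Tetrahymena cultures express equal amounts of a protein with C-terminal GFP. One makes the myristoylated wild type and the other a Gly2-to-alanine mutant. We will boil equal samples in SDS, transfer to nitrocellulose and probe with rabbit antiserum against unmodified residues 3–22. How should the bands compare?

Two variants are again being judged at a single site, so equal amounts need not give equal signals.

- The PCR corresponds to the antiserum.
- The marker corresponds to the N-terminal epitope.
- The dismissed relative corresponds to the wild type, which could seem unexpressed.

Unlike the gene, the epitope is still present, though possibly obscured by lipid, so sequencing won't expose the problem.

Expect that the wild-type band may be much fainter or missing. Neither polyclonality, denaturation nor leaving Gly2 out of the immunogen ensures detection of myristoylated protein. Because this is known from only one antiserum, check each new one. Confirm myristoylation independently, then probe dilutions of both samples with serum and anti-GFP. If the wild type has the lower serum-to-GFP ratio, use GFP for totals.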